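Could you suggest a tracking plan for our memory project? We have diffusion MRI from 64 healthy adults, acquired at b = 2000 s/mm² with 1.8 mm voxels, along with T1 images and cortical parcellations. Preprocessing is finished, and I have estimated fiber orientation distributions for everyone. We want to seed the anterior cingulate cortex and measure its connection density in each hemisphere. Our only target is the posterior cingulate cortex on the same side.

Standard anatomically constrained tracking on your unmodified distributions will suit this project.

Anterior cingulate seeds cause trouble when the fibers of interest head sideways, toward the insula or ventrolateral prefrontal cortex. Those fibers must cross the cingulum, forceps minor and anterior thalamic radiation, whose strong front-to-back signal diverts streamlines. In that case, dividing each direction's amplitude by its across-participant standard deviation in the crossing region can recover the route.

Your target is the posterior cingulate, however, and the connection runs along the cingulum itself. The dominant orientation is the one you want to follow, so there is nothing to correct.

Segment the T1 images and check their alignment with the diffusion data. Seed the gray–white interface of the anterior cingulate, and run probabilistic tracking with identical settings for everyone. Keep streamlines ending in the posterior cingulate, and exclude any that cross the midline. Check that the bundles arch above the corpus callosum, then calculate density with the same normalization for seed number and region size throughout.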